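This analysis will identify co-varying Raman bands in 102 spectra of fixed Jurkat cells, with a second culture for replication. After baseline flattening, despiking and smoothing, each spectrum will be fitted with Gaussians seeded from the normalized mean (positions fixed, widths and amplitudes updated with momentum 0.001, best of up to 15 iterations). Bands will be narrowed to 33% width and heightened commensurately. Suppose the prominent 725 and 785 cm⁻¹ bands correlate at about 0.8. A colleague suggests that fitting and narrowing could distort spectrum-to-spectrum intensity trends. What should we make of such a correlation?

Let's imagine the 0.8 turned out to be misleading even though the second culture reproduced it. We would look for something both cultures share, which points to the processing or the measurement itself.

We can start with narrowing. A Gaussian's area is proportional to height times width, so cutting the width to 33% and raising the height about threefold preserves area. Every spectrum gets the same multiplier, which leaves a correlation between band heights unchanged. Any real distortion would have to enter during fitting.

There, we have a common seed, few iterations and fixed positions. If the fits stayed near the seed, they could all be rescaled copies of the mean, but that would require the amplitude updates to ignore the local data. A small momentum term does not itself imply this, and prominent bands strongly drive the fit. Merely shrinking each band's variation by a constant factor would also preserve the correlation. Could the two bands trade intensity? They are 60 cm⁻¹ apart, with widths of roughly 10–20 cm⁻¹, so their overlap is negligible. The choline band near 717 cm⁻¹ may leak into 725, but that would more likely weaken the association. To manufacture 0.8, shared fitting errors would have to dominate the real variation, which is unlikely for strong bands.

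We should also consider overall brightness, since focus and sampled material can raise both bands together. That affects how specific the association is, and we can gauge it by scaling to total signal. Here, though, we already expect a chemical link: 725 is mainly adenine, while 785 comes from pyrimidines and the phosphate backbone.

So we should read the correlation as real co-variation, most plausibly reflecting differing amounts of nucleic acid in the sampled volume. Fitting and narrowing are unlikely to have created it. Integrating both bands in the unfitted spectra should give a similar value and would answer our colleague directly.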